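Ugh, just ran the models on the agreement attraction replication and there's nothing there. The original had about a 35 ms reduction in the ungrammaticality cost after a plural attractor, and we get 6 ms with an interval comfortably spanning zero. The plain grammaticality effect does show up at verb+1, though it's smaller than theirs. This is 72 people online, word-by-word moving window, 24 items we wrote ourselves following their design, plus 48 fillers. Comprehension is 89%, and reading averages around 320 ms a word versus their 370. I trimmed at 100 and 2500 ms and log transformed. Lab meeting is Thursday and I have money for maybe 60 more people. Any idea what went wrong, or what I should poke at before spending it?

My best bet is low power, compounded by shallower reading. Attraction reduces the grammaticality cost, so your smaller cost leaves less to reduce, and the published 35 ms is probably optimistic. If your interval includes 20 ms, the result is inconclusive.

Before Thursday, verify the condition coding, plot verb through verb+2, and rerun on raw times, since attraction often sits in the slow tail that logs compress. Label that exploratory. Then compare your items with theirs for collective heads, unclear plurals, and a missing adverb before the verb, which lets plural spillover mask attraction.

Hold the money until you've simulated power, as 60 more people would narrow the interval by a quarter at most. If your items differ, spend it on their materials. If they match, use 48 items per person.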